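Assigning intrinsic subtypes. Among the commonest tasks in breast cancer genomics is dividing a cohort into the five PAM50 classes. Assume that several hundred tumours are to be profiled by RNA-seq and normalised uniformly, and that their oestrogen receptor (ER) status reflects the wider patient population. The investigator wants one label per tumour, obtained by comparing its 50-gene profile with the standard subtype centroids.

The comparison requires a reference level for each gene. Conventionally, one draws at least 50–100 tumours, 60% ER-positive and 40% ER-negative, subtracts their median log2 values from every profile, and selects the centroid with the highest Spearman correlation.

Two analysts following this recipe disagree on about 5% of tumours, even when each draws hundreds. Their references differ slightly, and that is enough to reverse the decision for tumours that fit two centroids almost equally well.

The conventional labels should therefore serve as input to a second stage. Group the entire cohort by label, and compute each gene's mean in each group from the original log2 data. Add the group means and divide by the number of groups, excluding Normal-like when it has few members. This is the average of within-class averages. Subtract it from the original log2 data and repeat the correlation step. Disagreement between runs falls to about 1–2%.

Publish the second-stage labels, marking tumours whose two best correlations are close, and archive the reference for later samples with the same quantification and normalisation.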